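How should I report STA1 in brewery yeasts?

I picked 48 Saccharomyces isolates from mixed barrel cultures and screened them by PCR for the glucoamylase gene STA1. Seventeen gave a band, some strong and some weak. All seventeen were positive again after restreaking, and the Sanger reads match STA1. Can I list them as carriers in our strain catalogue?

**Best answer:** Bands like these can arise from the yeast's genome or from traces of template accompanying the colony. Traces a thousandfold or more below carrier levels can stay detectable through five restreaks, and they sequence just as correctly.

Before listing anything, run qPCR for STA1 and a single-copy chromosomal gene, using quantified standards, and divide target copies by reference copies. Allowing for ploidy, roughly one or more copies per genome supports carriage, while 0.001 or less is a trace. Alternatively, find STA1 in each genome sequence. These rough boundaries come from limited bacterial evidence, so check them against a known carrier yeast.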